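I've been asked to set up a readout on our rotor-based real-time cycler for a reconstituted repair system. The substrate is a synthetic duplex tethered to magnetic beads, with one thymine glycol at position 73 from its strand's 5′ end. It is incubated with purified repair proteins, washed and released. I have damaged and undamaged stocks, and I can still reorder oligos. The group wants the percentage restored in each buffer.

My first instinct is to put primers on either side of the damage. But polymerase gets through thymine glycol often enough that untouched substrate would look several percent restored. Neither the beads nor the rotor changes that.

The main decision is where the primer ends. I want its penultimate A opposite 73 and its 3′ base opposite 72, one step past the lesion. That should hold damaged DNA back by some five to six cycles, more than ending before or on the lesion. Perhaps the distorted end behaves like a mismatch, though that explanation is untested. I also need plain Taq, since our proofreading mix would leave about one cycle.

The preference rests on a single sequence context, so I'll order primers ending opposite 74, 73, 72 and 71. I'll try them on both pure stocks and keep whichever separates them most while amplifying the undamaged one efficiently.

The complementary strand must contribute no signal. I'll have it made with a blocked 3′ end and without the other primer's site.

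For cycling, I'll program ten cycles stepping from 64 down to 60 °C, followed by thirty at 60 °C. I'll titrate released DNA between 1 attomole and 1 femtomole, watching for false positives at low input and amplification during touchdown at high input. If separation is still inadequate, I can lock the 3′ base with one locked nucleic acid and accept slower amplification. Two could practically stop the reaction.

Bead recovery will vary, so every sample gets a lesion-free reference amplicon on the same molecule, and undamaged substrate goes through the whole procedure. My calculation is ΔCt = Ct(test) − Ct(reference), then ΔΔCt = ΔCt(sample) − ΔCt(undamaged). Provided doubling is nearly perfect, f = 2^(−ΔΔCt). Untreated damaged stock supplies background b, and the percentage restored is 100 × (f − b)/(1 − b).

Before comparing buffers, I'll check that known mixtures resolve the expected range and that leaving out the glycosylase lowers measured repair.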